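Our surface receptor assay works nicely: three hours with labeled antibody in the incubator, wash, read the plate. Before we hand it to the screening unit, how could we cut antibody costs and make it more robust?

I'd start by titrating the antibody and shrinking the volume. Try eight twofold dilutions from your current concentration on positive and receptor-negative cells, and take the lowest that preserves a good window. Stay near saturation if you want receptor number, since lower concentrations are more sensitive to affinity and timing. Moving from 96 to 384 wells, at about 20 µl each, typically saves another two to fourfold.

The main thing I'd change for robustness is the three hours in the incubator. Live cells at 37°C can internalize and recycle bound antibody, so your signal probably includes uptake, and compounds affecting trafficking could look like changes in surface level. If accumulated antibody supplies most of the signal, an endocytosis blocker could dim the well and score as receptor loss even while surface receptor rises. That depends on your receptor and dye. To check, strip surface antibody with a brief cold acid wash at about pH 2.5 and see how much signal remains, using cells stained on ice to confirm stripping works.

For a true surface readout, stain after compound treatment for 45 to 60 minutes at 4°C, wash and fix. Alternatively, fix first in 4% formaldehyde for 10 minutes and stain without detergent in 1% BSA. That is easier to automate and lets plates be batched, provided the epitope survives and fixation doesn't expose the internal pool. Compare both with your current protocol, and titrate again in whichever you choose. If accumulated labeling is what you want, keep 37°C, test one hour, control the timing tightly and retest hits with cold staining.

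Add a nuclear stain so that toxicity and cell loss don't score as hits, and put 16 high and 16 low controls on each 384-well plate. Check DMSO tolerance and edge effects, then aim for a Z′ above 0.5 on three separate days using the unit's own washer, which may lift cells that survive hand washing.

Finally, reserve one antibody lot at a bulk price, allowing for dispenser dead volume, and freeze a single cell bank. If cost is still limiting, labeling bulk unconjugated antibody yourself is often much cheaper.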